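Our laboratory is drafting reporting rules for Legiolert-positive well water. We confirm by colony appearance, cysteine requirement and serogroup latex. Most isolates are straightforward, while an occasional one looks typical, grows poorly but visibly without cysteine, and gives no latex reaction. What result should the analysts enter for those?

Have them enter "presumptive L. pneumophila, identification pending." Automatic rejection risks undercounting, because certain environmental strains combine sparse cysteine-free growth, even on subculture, with negative serogroup 1 and 2–14 latex.

Upgrade the entry to confirmed when mip qPCR or MALDI-MS identifies the species, and leave it presumptive if neither is available. Reserve "false positive" for samples whose other positive wells and dilutions also fail identification. Evidence on these strains is limited, so track your own outcomes. Where a prescribed method demands cysteine dependence, report that finding beside the identification.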